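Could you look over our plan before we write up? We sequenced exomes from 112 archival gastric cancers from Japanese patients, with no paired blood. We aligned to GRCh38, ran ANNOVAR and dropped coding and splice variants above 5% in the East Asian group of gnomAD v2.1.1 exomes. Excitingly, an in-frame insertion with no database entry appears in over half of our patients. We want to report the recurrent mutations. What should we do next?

Redo the filtering before pursuing that insertion. Older releases can omit very common alleles altogether, making inherited polymorphisms resemble cancer hotspots even at your cutoff.

Normalize your calls, then query current gnomAD exomes and genomes for East Asian frequencies, plus a Japanese panel such as jMorp. Drop anything exceeding 5% anywhere, and record absent entries as unknown. The exome upgrade alone could remove about a quarter more variants, although that estimate is lightly tested, so compare both releases on your calls. If the insertion survives, test carriers' normal tissue before calling it somatic.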